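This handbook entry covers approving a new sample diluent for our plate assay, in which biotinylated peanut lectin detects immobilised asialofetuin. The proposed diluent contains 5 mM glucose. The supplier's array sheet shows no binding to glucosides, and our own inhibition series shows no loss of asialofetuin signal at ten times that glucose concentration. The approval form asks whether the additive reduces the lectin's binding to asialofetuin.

Competition data describe only the sites that hold the reporter.

1. Check the scope of the claim. Calling glucose a non-binder would require direct measurement in solution, because a separate pocket burying its anomeric hydroxyl escapes both arrays and competition. This form concerns only asialofetuin binding, which the inhibition series tested.
2. Run the usual standards in the old and new diluents, because other ingredients can affect the signal.
3. Approve the diluent if the curves agree within normal tolerance. Record that glucose does not interfere, since that is what was measured.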